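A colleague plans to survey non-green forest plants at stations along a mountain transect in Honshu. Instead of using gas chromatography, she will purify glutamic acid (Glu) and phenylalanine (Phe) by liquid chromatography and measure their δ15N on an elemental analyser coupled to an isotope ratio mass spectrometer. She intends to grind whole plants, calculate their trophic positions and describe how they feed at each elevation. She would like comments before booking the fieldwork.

The instrument is suitable, provided standards confirm that purification preserves the isotope ratios. The main omission is local reference plants. Japanese species that live wholly on fungi exceed neighbouring autotrophs by approximately 10‰ in both Glu and Phe, and by closer to 15‰ when the fungi are ectomycorrhizal. Trophic position uses Glu minus Phe, so on any instrument it discards this signal and returns a producer's value of about 1 or lower.

The plan should be revised as follows.

1. Establish replicate 2 × 2 m plots at every station, each containing the target and several autotrophs. One reference site cannot represent the whole mountain.
2. Replace whole plants with fungus-free shoots. Including colonised roots may conceal enrichment in Phe.
3. Collect comparable organs and stages where feasible. Matching has not been shown to improve the inference, but fruiting stalks can be about 4‰ higher than emerging ones in both compounds, and stage may vary with elevation.
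4. Compute ε = δ15N(target) − mean δ15N(autotrophs in that plot) for Glu, and again for Phe.
5. Judge each ε against the variation among references. Two clear excesses are consistent with nitrogen from fungi. A single excess, or enrichment of only a few per mil, is provisional and calls for replication with matched tissues. Phe enrichment can be weak, as it is in Petrosavia. If neither stands out, report no support, while allowing that a diluted fungal contribution could be missed.
6. Measure bulk δ13C, δ15N and nitrogen concentration on the remaining powder. All three are usually elevated in fully fungus-fed plants.

The eventual paper should not use ε to rank dependence along the slope or to demonstrate carbon transfer. Nor can it decide whether the plants receive fungal amino acids or some other nitrogen rich in 15N.

I recommend booking the fieldwork with the reference plots added, and making the two ε values the principal result at each station.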